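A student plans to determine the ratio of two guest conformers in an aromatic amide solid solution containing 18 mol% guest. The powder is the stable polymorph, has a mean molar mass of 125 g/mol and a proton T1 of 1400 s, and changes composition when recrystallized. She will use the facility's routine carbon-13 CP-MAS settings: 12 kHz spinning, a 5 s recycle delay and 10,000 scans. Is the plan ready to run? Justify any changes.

Model answer. The plan samples a system far faster than it recovers. In any such measurement, each repetition finds only a sliver of the full signal, while waiting for recovery leaves too few repetitions to suppress the noise.

Here the protons regain about 0.4% of their magnetization between scans. Using the optimum delay of 1820 s would allow only about 27 scans in the same fourteen hours. Either way, the minor conformer is likely to be missed and the guest reported as having one shape. The plan is therefore not ready.

Sensitivity at fixed time varies as 1/√T1, so T1 itself must fall. Dry ball-milling with a paramagnetic salt can reduce it to about 1 s and retain the polymorph, a potential gain of thirtyfold or so with no co-crystallization. The probable explanation is spin diffusion between the bulk protons and those near the copper.

She should record a powder pattern, reserve some sample, and mill 200 mg with 3.5 mg of anhydrous CuCl2 (1.6 mol%) at 30 Hz for 30 minutes. Repeat diffraction should show no new phase, halo or change in peak positions. She should then measure T1 and recycle at 1.3 times it, which at 1 s gives 36,000 scans in thirteen hours. The fitted ratio needs an independent check, such as refinement of an undoped single crystal.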